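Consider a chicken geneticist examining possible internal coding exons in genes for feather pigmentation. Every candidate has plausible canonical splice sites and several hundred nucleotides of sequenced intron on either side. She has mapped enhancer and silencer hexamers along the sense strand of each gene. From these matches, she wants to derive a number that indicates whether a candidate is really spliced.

Let De be the fraction of candidate positions covered by one motif list. It reflects regional background plus any exon-specific shift, so De alone confounds the two. Coverage Di, from 100 intronic nucleotides per side excluding splice signals, estimates that background. Subtraction leaves roughly zero for most pseudo-exons. Dividing by the larger coverage bounds the result between −1 and 1:

(De − Di) / max(De, Di).

Define this as zero when both vanish. Real exons tend toward positive values for enhancers and negative values for silencers. Support comes from humans, so check known chicken exons first.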